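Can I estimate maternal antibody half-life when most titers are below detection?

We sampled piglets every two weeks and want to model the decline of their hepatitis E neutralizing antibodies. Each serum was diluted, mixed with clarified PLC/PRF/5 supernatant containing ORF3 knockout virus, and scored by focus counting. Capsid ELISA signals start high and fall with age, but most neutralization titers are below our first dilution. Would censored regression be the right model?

Repeat the assay before fitting anything, because those low titers may reflect hidden capsids. Knockout virus leaves PLC/PRF/5 cells at nearly normal RNA levels and keeps its quasi-envelope. Antibody-rich sera can consequently score as negative, and no regression will recover their decay.

Treat the supernatant just as you would a wild-type harvest. Bring it to 1% sodium deoxycholate, leave it for 2 hours at 37°C, and recover the virus on a 50 kDa polyethersulfone ultrafilter at about 3,300 × g for 10 minutes. Exchange the buffer if a processed medium control damages cells, then measure the infectious titer again.

Only one strain is well characterized in this respect, so check yours using positive and negative sera with and without virus treatment. Then retest the piglets in fourfold dilutions against a fixed focus-forming dose.

Now regress log2 of the 50% titer on age during the decline, allowing for repeated sampling and any remaining censoring. The half-life is −1 divided by the slope. It describes waning anti-capsid activity and does not tell you when piglets become susceptible.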